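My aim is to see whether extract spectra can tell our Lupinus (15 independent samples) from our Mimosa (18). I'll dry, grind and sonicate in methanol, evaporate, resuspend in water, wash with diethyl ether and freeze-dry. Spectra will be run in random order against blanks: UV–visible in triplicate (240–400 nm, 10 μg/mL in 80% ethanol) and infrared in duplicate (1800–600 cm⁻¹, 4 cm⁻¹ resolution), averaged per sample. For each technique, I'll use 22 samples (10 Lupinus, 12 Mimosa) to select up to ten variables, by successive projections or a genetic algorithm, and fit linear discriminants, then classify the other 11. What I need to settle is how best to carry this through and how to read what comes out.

With hundreds of variables and 22 training samples, either algorithm could find a perfect separation by chance, so training accuracy means little. The 11 held-out samples already deal with this, because chance differences will not carry over to them. The samples are independent and replicates are averaged, so no extract appears on both sides. Guessing would get ten or more right only about 0.6% of the time.

The plan can go ahead as designed. I will fix the split first, choose preprocessing and variables using only the training set, favour the smallest model that cross-validates well, and classify the five Lupinus and six Mimosa once, reporting every model's counts by genus.

Six or seven correct is about chance, and eight or nine is suggestive. Ten or eleven is good evidence that the technique distinguishes our Lupinus extracts from our Mimosa, with a perfect score corresponding to a 95% interval for accuracy of roughly 72–100%.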